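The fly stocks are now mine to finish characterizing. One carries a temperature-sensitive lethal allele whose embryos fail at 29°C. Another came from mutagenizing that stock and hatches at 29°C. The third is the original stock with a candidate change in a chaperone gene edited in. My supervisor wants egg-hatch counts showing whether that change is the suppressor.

I shouldn't let 29°C decide this alone. The selected flies may carry additional variants that lift them over the survival threshold, so the edit could be helping even if its eggs die. I'll cool the unedited mutant by half degrees to find where larvae first emerge. Then I'll measure the fraction hatching in all three stocks, side by side, at each setting up to 29°C. If the edit beats its parent only under milder heat, I'll call it a partial suppressor. I have no established offset for flies, so the parent must guide me.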